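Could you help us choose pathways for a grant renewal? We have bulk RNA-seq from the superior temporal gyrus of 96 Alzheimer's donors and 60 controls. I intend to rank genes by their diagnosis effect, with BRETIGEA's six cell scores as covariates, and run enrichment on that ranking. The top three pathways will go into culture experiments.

Build your ranking on five scores, leaving out oligodendrocyte progenitors (OPCs). Their markers typically correlate around 0.1 in aged cortex, against 0.4–0.8 for the other types, so their score depends on which genes you pick.

Verify this before enrichment. Get the median pairwise correlation of each type's top 100 markers. Then rescore 100 times using 50 randomly chosen from its top 500 (OPCs: 25 from 250), and correlate the repeats. Discard types that do badly on both. The effect of an OPC term on pathways is unmeasured, so compare rankings with and without it.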